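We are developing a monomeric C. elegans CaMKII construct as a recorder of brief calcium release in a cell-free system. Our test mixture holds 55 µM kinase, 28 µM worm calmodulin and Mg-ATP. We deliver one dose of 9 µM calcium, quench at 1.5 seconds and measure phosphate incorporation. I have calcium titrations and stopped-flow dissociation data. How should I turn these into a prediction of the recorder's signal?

Calmodulin's two lobes work on different timescales. The N-lobe catches and drops calcium rapidly, whereas the C-lobe loads slowly and holds on. You also have about twelve sites for every ion, so very few molecules are likely to carry four ions before your quench.

For that reason, avoid turning your titrations into an equilibrium concentration of fully loaded calmodulin. Doing so could promise a hundred times the signal that kinetics predicts, or more. Admitting only the full form to the kinase errs severalfold the other way, which leaves most of the overshoot. Your excess kinase will not rescue the loading either. Expect most of it to remain unbound, with the bound portion mainly carrying calmodulin filled at the C-lobe alone.

First, make free calcium a variable, with the total fixed at 9 µM. Next, write mass-action equations for all nine combinations of zero, one or two ions per lobe, and repeat them for kinase-bound calmodulin. These two choices make the largest difference.

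Then close each thermodynamic cycle. If kinase binding lowers a calcium Kd by some factor, loading that ion must lower the kinase Kd by the same factor. Fit your stopped-flow data to decide how much belongs to the on rate and how much to the off rate.

Add pairing between calmodulin-bound subunits. Start with phosphorylation at about 1 per second for the full form and a tenth to a twentieth of that for one loaded lobe, and integrate to 1.5 seconds.

Sample the uncertain constants and rank them by partial rank correlation with the signal. Pairing affinity and kinase affinity for empty calmodulin are likely priorities for measurement.

Finally, plot free calcium and each state. Fully loaded forms cannot together exceed 2.25 µM.

The error sizes I quoted are theoretical, and worm proteins may differ, so test the prediction against a short time course. Recompute if you move to calcium buffers, repeated pulses or intact holoenzymes.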